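How much of something remains after it has been stopped? Movement researchers measure unconscious learning by asking volunteers to stop deliberately compensating for a skewed cursor. Some deliberate aiming probably continues, so unconscious learning can appear to improve when it has not.

Electrophysiologists study a chloride channel's fast gate using a mutant whose second, slower gate supposedly stays open. It still shuts frequently, and its brief closures get charged to the fast gate. In both fields, a process presumed absent contributes to a measurement bearing another's name.

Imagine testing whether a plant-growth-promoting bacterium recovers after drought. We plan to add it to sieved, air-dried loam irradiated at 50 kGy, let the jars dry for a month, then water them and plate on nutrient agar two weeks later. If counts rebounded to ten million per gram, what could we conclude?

Here the process presumed absent is the growth of native bacteria. Irradiation stands where the instruction and the mutation stood, and nutrient agar pools the wanted and unwanted contributions. Survivors could also multiply on dead biomass after watering, so a strain that perished in the drought might be declared resilient.

The rebound alone would set only an upper limit on the recoverable inoculant. Dried soil can retain living *Deinococcus* even after repeated heavy irradiation, though the evidence is too thin to say how commonly. To claim recovery, identify representatives of every colony type by strain-specific PCR, and multiply the total by the confirmed fraction. Put replicate uninoculated jars through the same drought and watering, plate them at each sampling, and keep those plates for at least a week. Blank controls and confirmed colonies would let you call the rebound your strain's own.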